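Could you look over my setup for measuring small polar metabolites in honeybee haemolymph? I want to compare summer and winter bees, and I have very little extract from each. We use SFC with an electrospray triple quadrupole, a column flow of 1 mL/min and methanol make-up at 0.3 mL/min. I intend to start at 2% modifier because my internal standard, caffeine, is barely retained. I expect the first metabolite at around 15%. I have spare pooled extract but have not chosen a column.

The setting I would change first is the 2% start. It sends caffeine into the source while the mobile phase is almost all CO2, and the spray can pulse under those conditions even at your make-up flow. On an affected column, early areas can scatter by well over a tenth while retention times look fine. Every metabolite normalised to caffeine would inherit that noise, and you have little sample for repeats.

1. Begin with a hybrid-silica diol column at 40 °C and 20 mM ammonium formate in methanol as modifier. Scout to 50% using the pool. Check your whole target list, because some amino acids and organic acids may go undetected.
2. Establish the modifier percentage at which the first metabolite elutes. Allow for the gradient delay, since the column lags behind the pump programme.
3. Put the start a few points below that percentage. If your estimate of 15% is right, use about 11%, even though caffeine will elute sooner.
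4. Make six injections of spiked pool at the new start and six at 2%. Calculate the relative standard deviation, 100 × standard deviation/mean, for caffeine's area, each metabolite's area and each ratio. Suspect pulsing if only early peaks are erratic, especially if caffeine is steady on a UV trace.
5. Inspect the front of the chromatogram. Early metabolites must remain resolved, and caffeine must clear the solvent front. If caffeine fails that test, or the ratios are less precise than the metabolite areas, switch to a standard that elutes among your targets. Use a labelled form of anything the bees already contain.

Treat 11% as provisional, because raising the start has only been explored in a preliminary way and columns and interfaces differ. If some of your metabolites need low modifier to separate, this adjustment will not suit them.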